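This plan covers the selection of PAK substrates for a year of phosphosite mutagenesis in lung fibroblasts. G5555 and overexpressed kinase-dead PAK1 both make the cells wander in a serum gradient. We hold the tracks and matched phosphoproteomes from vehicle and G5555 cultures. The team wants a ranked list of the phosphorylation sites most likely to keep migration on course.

An immediate ranking could commit us to substrates for a behaviour that can run without PAK catalysis. Inactive PAK still binds partners and appears to drive excess PI3K signalling, so drug and mutant may share a gain of function. Selection will therefore wait for two checks.

First, we will measure phospho-AKT relative to total AKT, cortactin rings and spreading with and without G5555. Reports conflict, and phospho-AKT falls in some cancer lines, although a fall cannot exclude local PIP3 patches.

Second, and decisively, we will compare vehicle, G5555, the PI3K inhibitor LY294002 (initially 10 µM) and both, added an hour before filming. Each arm's response is its gain in persistence (net displacement/path length over equal durations) when a gradient is present. We will verify that co-treatment suppresses excess signalling while PAK remains inhibited.

If the combination restores the response to the LY294002-only level, we will suspend mutagenesis. If a deficit remains, we will prioritise sites that differ between those two arms in new phosphoproteomes. If LY294002 alone abolishes the response, the premise remains unresolved.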